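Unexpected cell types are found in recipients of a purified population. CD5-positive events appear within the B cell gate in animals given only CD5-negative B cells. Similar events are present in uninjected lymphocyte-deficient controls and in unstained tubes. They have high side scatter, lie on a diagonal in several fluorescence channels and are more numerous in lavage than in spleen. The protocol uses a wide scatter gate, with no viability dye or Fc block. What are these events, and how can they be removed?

They are almost certainly autofluorescent peritoneal macrophages. Their presence in unstained tubes and uninjected controls rules out donor contamination or CD5 induction as the main explanation, and the high side scatter, diagonal signal and abundance in lavage all fit. Dead cells and Fc receptor binding may add to the signal in stained samples.

To remove them:

1. Reanalyze the existing files with a tight lymphocyte gate and singlet gating. Backgate to keep the B1 cells, which are slightly larger than B2 cells.
2. Plot CD5 against an unused channel, ideally a violet- or blue-excited green one, and exclude the diagonal.
3. Next time, add a viability dye and block with anti-CD16/32 at about 1 microgram per million cells for ten minutes on ice.
4. Exclude F4/80-positive cells, then gate on CD19 and IgM together. Keep CD11b out of the dump channel because peritoneal B1 cells express it.
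5. Put CD5 on a bright red-excited dye such as APC, where autofluorescence is lower, and set its gate with a fluorescence-minus-one control.

The cleanup has worked when uninjected controls have an essentially empty B cell gate. If CD5-positive B cells remain only in recipients, exclude T cell doublets with CD3 and check post-sort purity before concluding that the donor cells gained CD5.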